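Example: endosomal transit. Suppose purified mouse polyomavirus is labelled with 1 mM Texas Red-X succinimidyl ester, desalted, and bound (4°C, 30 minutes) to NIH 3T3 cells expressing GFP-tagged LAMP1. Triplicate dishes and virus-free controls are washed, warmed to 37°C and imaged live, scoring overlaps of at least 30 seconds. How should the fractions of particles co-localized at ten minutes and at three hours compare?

Let's start with what we have done to the capsid. The ester modifies lysines, removing positive charges and adding a hydrophobic dye, so heavy labelling could impair receptor binding or clump particles. But we have 360 VP1 subunits binding multivalently, and much of the ester hydrolyses, so 1 mM need not mean a smothered surface. Particles that cannot bind are washed away. To erase the time trend, the dye would have to stop most bound particles entering or reroute them wholesale, which is unlikely. Comparing titres with mock-labelled virus matters mainly if we want to claim that these particles are infectious.

Next, desalting could leave some free dye that collects in lysosomes, and our virus-free dishes would not reveal it. However, we also wash the cells before warming, so little should remain beside bright, discrete virions. The cold step stalls uptake and partly disassembles microtubules, but they regrow within minutes, which can only lower our early value a little.

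Now we follow the clock. At ten minutes, most virus is on the surface or in early carriers with little LAMP1. By three hours, it has had time to reach late endosomes and lysosomes, and our 30-second rule rejects most passing encounters.

So we expect co-localization to be low at ten minutes, roughly a few percent, and clearly higher at three hours, roughly a few tens of percent. It should remain well short of complete, because entry is asynchronous and some particles move on towards the endoplasmic reticulum.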